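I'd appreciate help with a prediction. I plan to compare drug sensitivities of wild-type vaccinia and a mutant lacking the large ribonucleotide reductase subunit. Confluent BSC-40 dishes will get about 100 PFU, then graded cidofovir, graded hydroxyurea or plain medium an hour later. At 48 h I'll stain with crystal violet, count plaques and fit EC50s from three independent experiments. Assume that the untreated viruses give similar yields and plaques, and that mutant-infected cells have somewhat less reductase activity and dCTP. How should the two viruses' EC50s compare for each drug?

Both drugs act on something the mutant already has less of. Cidofovir diphosphate competes with dCTP at the viral polymerase, so a smaller dCTP pool gives more inhibition at a given dose. Its activation depends on host enzymes, which are the same for both viruses. Hydroxyurea quenches the radical in the small reductase subunit. Deleting the viral large subunit does not remove that target, because the mutant still depends on reductase activity from host or mixed host-viral enzyme. With less activity in reserve, less inhibition should make nucleotide supply limiting.

The main concern is whether normalising each virus to its own untreated count really cancels differences in growth. A plaque is counted only above a visible size, so a virus starting with small plaques could lose them sooner under any inhibitor. That would require an appreciable starting deficit, however, and here untreated plaques and yields are similar. Both viruses have about the same distance to fall before becoming uncountable, in the same cells over the same 48 hours, so this bias should be small.

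The mutant should therefore have a lower EC50 than wild type for both cidofovir and hydroxyurea. Given the partial reduction in reductase activity and dCTP, the shifts should be modest, as a rough estimate up to a few-fold, and need not be equal for the two drugs. Normal untreated growth is consistent with this, since nucleotide supply can be adequate until a drug challenges it.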